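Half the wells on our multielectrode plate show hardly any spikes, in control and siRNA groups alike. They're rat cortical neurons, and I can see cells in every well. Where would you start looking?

I'd start with culture age and how many neurons are actually on the electrodes. With both groups affected, the siRNA sequence is unlikely to be the cause. Map the quiet wells on the plate, then check these in order:

1. The cultures may be young. Rat cortical networks are often patchy before two weeks and settle during the third, so wait if activity is rising.
2. Cells may be sparse, clumped or lifting over the array. Compare quiet and active wells under the microscope. Next time, coat with PEI and laminin, spot roughly 50,000 to 100,000 cells in 5 to 10 µL, and let them attach for an hour before filling.
3. Handling may be responsible. Quiet edges suggest evaporation, so fill the humidity reservoirs. A drop after transfection suggests reagent toxicity, so compare with untreated wells and lower the dose. Record a day after feeding, following 10 to 20 minutes of equilibration at 37 °C with CO2.
4. Detection may be failing. If raw traces are noisy or flat, clean the contacts, reseat the plate and check that the threshold is around 5 to 6 times the noise.

For a quick test, add 50 to 100 µM 4-AP to a spare quiet well. If spikes appear, the neurons and electrodes work. In future, record a baseline before transfection and randomise only the active wells.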